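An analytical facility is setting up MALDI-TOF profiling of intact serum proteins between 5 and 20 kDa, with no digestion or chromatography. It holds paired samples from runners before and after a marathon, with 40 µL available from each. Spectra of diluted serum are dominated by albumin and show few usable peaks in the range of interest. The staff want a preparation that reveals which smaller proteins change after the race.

The preparation follows from how the spectrum forms.

1. Proteins compete for ionisation, so abundant ones obscure scarce ones. They must be removed beforehand, and the solubility rules for doing so hold whichever instrument follows.

2. Acetonitrile precipitates the abundant serum proteins over roughly 50–60% by volume. The lower boundary of a useful separation is therefore about 60%, and a seemingly gentler 50% leaves extra albumin.

3. The upper boundary is wherever the targets precipitate. With water as the diluent, small proteins can remain dissolved at 60–65%. Salt pulls this boundary down until the gap disappears. This is the decisive step: dilute in pure water, avoid phosphate and PBS, and distrust other buffers until checked.

4. The solvent itself partly unfolds carrier proteins. Urea is thus unnecessary for releasing bound targets, and it could hold albumin in solution.

5. For aqueous volume V and acetonitrile volume A, the nominal fraction is f = A/(V + A), which rearranges to A = Vf/(1 − f). With 40 µL of serum and 40 µL of water, A = 80 × 0.6/0.4 = 120 µL.

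6. Combine those volumes, sonicate in a 20 °C bath for 10 minutes, and centrifuge for 10 minutes at 12,000 × g. Dry the supernatant under vacuum, then redissolve, desalt and spot it as usual.

7. Serum contributes salt of its own, and the boundaries are only roughly established. Locate them by running 45%, 50%, 55%, 60%, 65% and 70%, with stained gels and immunoblots for known targets on both fractions. Adopt the lowest percentage that separates albumin from the targets. If all fail, increase the water first and recalculate A.

8. A protein lost to the pellet gives no peak. Validate each candidate by comparing intact protein added to serum with an equal amount added to the finished supernatant. The signal ratio estimates its recovery.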